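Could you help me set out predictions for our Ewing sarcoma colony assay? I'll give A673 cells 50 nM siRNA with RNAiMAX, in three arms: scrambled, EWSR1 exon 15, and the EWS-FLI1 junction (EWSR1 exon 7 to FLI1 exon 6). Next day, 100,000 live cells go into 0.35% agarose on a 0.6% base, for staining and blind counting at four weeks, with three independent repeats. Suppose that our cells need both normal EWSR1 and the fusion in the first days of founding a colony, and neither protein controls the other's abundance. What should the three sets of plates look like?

An siRNA depletes transcripts carrying its target sequence. The A673 fusion contains only EWSR1 exons 1–7, so the exon 15 siRNA removes normal EWSR1 and spares the fusion, while the junction siRNA does the reverse. Since neither protein controls the other's abundance, each arm tests one requirement.

Knockdown is usually strongest for roughly two to four days and fades over a week or so. That is much shorter than your assay, but it covers the founding period when you suppose both proteins are needed. Their later return will not rescue founders already lost, and plating equal live counts removes differences from the first day's cell death.

The scrambled plates should therefore carry many well-grown colonies. Both the exon 15 and junction plates should have markedly fewer in all three repeats, because neither protein can cover for the other. Expect some colonies from poorly transfected cells, and perhaps small ones from late starters. Nothing in your assumptions predicts which knockdown will give the lower count.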